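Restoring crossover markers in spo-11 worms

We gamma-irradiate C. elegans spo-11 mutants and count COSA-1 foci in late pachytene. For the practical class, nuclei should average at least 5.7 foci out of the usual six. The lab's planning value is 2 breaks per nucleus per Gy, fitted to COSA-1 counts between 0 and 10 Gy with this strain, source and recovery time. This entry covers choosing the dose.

These counts arise because radiation supplies the breaks that spo-11 mutants lack, and a chromosome pair receiving any effective break usually gains one COSA-1 focus. Such yields mislead when used to predict RAD-51 foci, which appear at roughly a third of the predicted rate one hour after exposure. Here the yield predicts the very marker it was fitted to, so use it unchanged.

1. Calculate mean breaks per chromosome pair as 2 × dose / 6, because six pairs share them.
2. Calculate expected foci as 6 × [1 − exp(−2 × dose / 6)], because randomly placed breaks miss some pairs.
3. Choose 10 Gy, which predicts about 5.8 foci and lies within the calibrated range. Tripling it would add needless damage.
4. Keep the established recovery time, so that you score nuclei exposed at the same stage as in the calibration.
5. Check one slide and an unirradiated control before class. Reports on radiation-induced focus yields are mixed across laboratories, so local counts have the final say.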